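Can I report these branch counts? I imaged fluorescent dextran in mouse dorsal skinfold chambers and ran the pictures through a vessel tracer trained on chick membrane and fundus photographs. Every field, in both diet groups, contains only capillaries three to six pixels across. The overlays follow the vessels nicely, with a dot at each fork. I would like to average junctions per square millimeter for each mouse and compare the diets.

Best answer: These counts come from reducing each detected vessel to a centerline and marking where lines meet. They can become badly inflated when a tracer meets an unfamiliar, very thick vessel and draws a mesh inside it, or marks one fork repeatedly. That is why the widest vessels normally get inspected first. Your widest are only six pixels across, however, so there is no broad lumen to fill with false connections, and your forks have one dot each. Go ahead with your per-mouse averages and compare the diets as planned.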